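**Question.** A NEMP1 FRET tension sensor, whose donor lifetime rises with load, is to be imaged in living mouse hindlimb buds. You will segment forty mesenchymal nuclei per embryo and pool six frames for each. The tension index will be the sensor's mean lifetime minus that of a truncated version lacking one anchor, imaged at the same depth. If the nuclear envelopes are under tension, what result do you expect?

**Model answer.** The index assumes that a disabled copy differs from the original in just one respect. Whenever the copy has an effect of its own in the direction being measured, the difference shrinks, and it can change sign. Thus PIR3.5, the "inactive" partner of the kinase inhibitor IPA-3, kills more cells than the inhibitor in some leukaemia lines, for unknown reasons.

The disabled copy here is the truncated protein, and any lengthening peculiar to it will be deducted from the tension. Reasoning alone cannot say whether this happens, and most such controls read shorter than their sensors. But the limited evidence for NEMP1 in mouse limb buds puts the control longer, possibly through altered conformation or unintended attachments. I therefore expect a negative index, which would establish neither compression nor sensor failure.

I would show both means beside a donor-only reference, which marks zero FRET rather than zero force, and check the control's localisation and consistency between regions. All lifetimes should exclude the fast, probably autofluorescent component, estimated from the whole field. To demonstrate load, I would test whether Rho-kinase inhibition shortens the full-length sensor's lifetime relative to vehicle.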